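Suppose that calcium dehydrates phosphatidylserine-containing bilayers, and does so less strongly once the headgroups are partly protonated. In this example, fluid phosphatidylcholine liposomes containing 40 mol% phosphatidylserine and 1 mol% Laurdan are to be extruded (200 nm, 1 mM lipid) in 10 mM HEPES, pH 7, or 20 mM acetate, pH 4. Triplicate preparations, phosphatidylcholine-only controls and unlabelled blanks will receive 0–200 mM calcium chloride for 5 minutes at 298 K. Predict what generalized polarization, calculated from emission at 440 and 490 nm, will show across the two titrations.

Laurdan sits near the glycerol and carbonyl region of the bilayer. Where its surroundings are hydrated and mobile, they relax around the excited probe and shift emission towards 490 nm. Dehydration and tighter packing favour 440 nm. Generalized polarization, GP = (I440 − I490)/(I440 + I490), therefore rises as the interface dries.

At pH 7, phosphatidylserine carries one net negative charge, which attracts calcium to its carboxylate and phosphate groups. At pH 4, a substantial share of the carboxylates is protonated, reducing both the attraction and the number of good binding sites.

The buffer changes along with the pH, so could acetate itself account for a weaker response? It would have to remove much of the calcium or appreciably alter the bilayer. With a pKa of 4.76, only about 3 mM of it is ionised at pH 4, and it binds calcium so weakly that it would tie up a few percent at most. Neutral acetic acid crosses membranes but accumulates little in them, while HEPES is very polar and barely binds calcium. Each buffer is also constant throughout its titration, so a small baseline offset drops out when GP is compared with its own calcium-free value. The buffer difference will not change the pattern.

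**GP will rise with calcium in both titrations, with a steeper and larger rise at pH 7.** That curve should climb most quickly at the lower concentrations and flatten as bound calcium neutralises the surface. The pH 4 curve will probably start higher, because protonation already reduces headgroup repulsion and tightens packing, but it will gain less from calcium.

The phosphatidylcholine controls should look similar at both pH values, with only a modest rise, mainly at high calcium. Plotting the blank-corrected change in GP from zero calcium will show the stronger dehydration of fully charged phosphatidylserine most clearly.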